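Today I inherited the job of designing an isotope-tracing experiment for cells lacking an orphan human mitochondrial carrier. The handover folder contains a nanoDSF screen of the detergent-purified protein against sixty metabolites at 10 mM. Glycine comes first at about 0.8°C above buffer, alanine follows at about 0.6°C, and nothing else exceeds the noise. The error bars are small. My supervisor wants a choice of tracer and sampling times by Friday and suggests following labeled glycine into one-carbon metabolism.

Mitochondrial carriers in detergent can gain around half a degree to a degree from 10 mM glycine or alanine without recognizing either as a substrate. That could account for everything in this folder, and my choice of tracer depends entirely on it.

Does anything here argue otherwise? The small error bars tell me only that the stabilization happens. Alanine looks like corroboration, but similar compounds can have the same nonspecific action. The many negatives look like selectivity, yet I would see them too if the real substrate had never been on the plate. What I lack is a result from a different protein.

I will therefore start by obtaining the oxoglutarate, phosphate and ADP/ATP carriers, whose substrates are unrelated to these hits. I will run them beside our orphan with no addition and with each amino acid at 10 and 50 mM, keeping detergent, lipid and buffer as alike as I can. Titrating the orphan alone would not do, since a nonspecific response can climb with concentration as well.

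For every carrier, I will take its melting temperature with compound minus its own value without, using independent preparations for the uncertainty. Then I will line up the shifts at each concentration. My rough expectation comes from a handful of carriers and has no established mechanism, so these controls must set the background in our detergent.

If the others stay within error while ours moves, or ours moves much further, glycine remains a candidate, as it is a true substrate for some carriers. I would then check transport in liposomes, turning to the knockout cells for metabolomic support if reconstitution fails. If all the carriers move similarly, I will widen the library.

On Friday I will say that we have no convincing candidate yet, that these shifts could be nonspecific, and that the tracer order should wait for this comparison.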